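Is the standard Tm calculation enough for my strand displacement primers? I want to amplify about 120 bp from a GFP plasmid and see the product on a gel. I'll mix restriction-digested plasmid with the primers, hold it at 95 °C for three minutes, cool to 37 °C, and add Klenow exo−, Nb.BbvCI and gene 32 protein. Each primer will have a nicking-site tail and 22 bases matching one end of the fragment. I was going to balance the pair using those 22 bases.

Yes, use all 22 target-binding bases.

There is a similar reaction in which that would be the wrong number to rely on. It uses the same polymerase, nicking enzyme and binding protein at 37 °C, but starts with two Cas9 nickases opening small flaps in otherwise double-stranded DNA. There, each primer must run past its flap into the neighboring duplex, and that 3′ overhang needs a predicted Tm above 50 °C by itself for amplification to become exponential.

Your protocol begins at 95 °C. The strands separate, and the primers can anneal along their full binding sites as the tube cools. This is conventional strand displacement amplification of heat-denatured DNA, with no flap boundary dividing the binding sequence and so no separate overhang to score.

Leave the nicking-site tail out of the calculation, since it has no partner on the original template. Enter your salt and primer concentrations, make the usual checks for hairpins and primer dimers, and order the pair once the two 22-base Tm values are close to each other and comfortably above 37 °C.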